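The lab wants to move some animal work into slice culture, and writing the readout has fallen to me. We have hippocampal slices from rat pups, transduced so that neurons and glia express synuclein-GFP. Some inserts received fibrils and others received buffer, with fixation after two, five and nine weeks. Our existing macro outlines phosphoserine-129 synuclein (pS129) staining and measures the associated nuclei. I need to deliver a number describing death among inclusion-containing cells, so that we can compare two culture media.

The macro starts from the wrong channel for this question. It can only tell me about cells that stain for pS129, yet in seeded synuclein-GFP mouse brain the handful of unstained inclusions often sit in cells with shrunken, condensed nuclei. A medium could look gentle because its dying cells never entered the table. I have no assurance that slices share this behaviour, so the new version must reveal whether they do.

First, I will resection the slices and cycle GFAP, Iba1 and NeuN through adjacent sections. Excitation will be 405 nm for DAPI, 488 nm for the tag, 561 nm for cell identity and 640 nm for pS129.

Second, and most important, field selection and detection will ignore pS129 entirely. The macro will seek concentrated GFP, including flame shapes, with no roundness filter. Buffer-treated slices will define how large and bright an object must be to stand apart from normal cytoplasm and terminals.

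Third, each inclusion in a cell body gets paired with its nucleus in the image volume. Pyknosis, phosphorylation and identity become three independently filled columns, and a negative stain never deletes a row.

Fourth, I will express pyknotic inclusion-containing cells as a fraction of all inclusion-containing cells, summarised by donor pup and medium. Separate fractions by pS129 status will expose any bias in the old macro. Separate fractions by cell type matter too, because astrocytes with inclusions can outlive their neuronal counterparts by months in mice. A medium that favours astrocytes could lower the pooled value without saving one neuron.

Fifth, I will confirm that the objects, especially those lacking pS129, label with anti-GFP in a spare channel and with ubiquitin. Cleaved caspase-3 will provide supporting evidence of death.

Before processing everything, I will try a few slices from each week to establish their inclusion load and host cells.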